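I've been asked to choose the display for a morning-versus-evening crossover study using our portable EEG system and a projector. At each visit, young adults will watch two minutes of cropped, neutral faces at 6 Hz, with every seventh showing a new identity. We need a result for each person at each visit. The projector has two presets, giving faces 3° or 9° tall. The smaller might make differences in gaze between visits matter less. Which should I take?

Each image drives a base response, and each change of person adds an identity response, which is what I need. Projected or not, 3° faces weaken it. With two-minute recordings, most young adults then show it at certain fixation positions and miss at others, so shrinking wouldn't free me from gaze. I might blame time of day for a miss, especially as the base response nearly always survives.

Detection plateaus around 6.7°, and sizes up to 12° are suitable. I'll take the 9° preset, with fixation just below the nasion at both visits.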